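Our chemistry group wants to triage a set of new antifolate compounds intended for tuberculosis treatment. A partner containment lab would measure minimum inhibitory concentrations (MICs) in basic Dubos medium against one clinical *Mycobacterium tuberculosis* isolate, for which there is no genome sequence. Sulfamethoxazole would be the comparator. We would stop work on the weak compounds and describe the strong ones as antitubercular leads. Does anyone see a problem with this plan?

Screening one isolate in one broth is the usual approach, but it can mislead when the broth omits a nutrient affecting the targeted pathway. Basic Dubos lacks vitamin B12. In *M. tuberculosis* whose B12-dependent methionine synthase, MetH, is defective, B12 greatly increases susceptibility to sulfamethoxazole, so such a screen can miss activity that appears in macrophages.

Your isolate's MetH status is unknown, and your compounds may not behave like sulfamethoxazole. Treat this as a risk and check it once before discarding anything.

1. Ask your partner to add a strain known to have intact MetH. A defective isolate tested alone could make a compound look much better than it is against the species.

2. Titrate each compound, and the comparator, against both strains in Dubos with and without 0.25–1 µM B12. This is the essential addition.

3. Run a third series containing B12 and 1 mM methionine. If methionine abolishes a shift, that suggests methionine limitation. If it doesn't, you still haven't proved folate trapping, which is the suspected mechanism for sulfamethoxazole.

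4. Start each well with 10,000 cells, hold the plates at 37°C for seven days, and develop them with MTT. B12 can itself hold back growth, so a series counts only when its compound-free wells grow.

5. If the low B12 dose has no effect, try 0.3 mM, as it is unsettled which level represents the inside of a cell. For any MIC drop of fourfold or greater, record both MICs and have metH sequenced.

6. Verify shifts in macrophages with both strains. One option is J774A.1 cells in 10% fetal bovine serum, with treated and untreated colony counts at 0 and 72 hours. Use 40 µg/mL for sulfamethoxazole, and choose doses for your compounds separately.

Return to basic Dubos for strain and compound pairs that B12 leaves unchanged. Keep any compound whose MIC it lowers under consideration, but call it a lead against the species only if it also inhibits MetH-intact strains.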